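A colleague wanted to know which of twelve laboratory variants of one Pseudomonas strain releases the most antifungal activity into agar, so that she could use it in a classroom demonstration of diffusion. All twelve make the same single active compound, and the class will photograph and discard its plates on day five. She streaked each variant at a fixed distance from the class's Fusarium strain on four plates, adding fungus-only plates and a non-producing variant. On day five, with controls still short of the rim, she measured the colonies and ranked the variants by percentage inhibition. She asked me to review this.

Her ranking answers her question. Colony size becomes misleading when it is used to choose biocontrol agents among antagonists that may act in different ways. One may stall a fungus that later recovers, while another lets it spread and then kills it. Such a screen needs the remaining mycelium transferred to fresh agar, with more than one pathogen strain tested.

These variants share one active compound, however, and their whole job is to make a colony visibly smaller on day five. She measured exactly that, using the fungus the students will use. Whether the mycelium could recover afterwards has no bearing on the choice, so regrowth plates and extra strains would add nothing.

The calculation is the standard one, 100 × (C − T)/C, where C is the diameter alone and T is the diameter beside the streak. Her non-producer shows how much of the reduction comes from merely having a neighbour. She should take the highest-ranked variant whose four plates agree, and give the class the same medium and spacing.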